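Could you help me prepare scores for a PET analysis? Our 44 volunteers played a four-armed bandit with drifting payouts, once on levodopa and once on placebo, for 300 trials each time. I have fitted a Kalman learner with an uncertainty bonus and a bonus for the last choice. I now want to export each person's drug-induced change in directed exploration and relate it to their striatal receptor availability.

Bandit choices arise from expected reward, curiosity and habits lasting several trials. Habit favours recently played arms, which are also the least uncertain, so your model can read older habits as uncertainty avoidance. If levodopa weakens both habit and exploration, the changes can cancel, and your PET correlation could reflect either. Refit before exporting.

Keep the Kalman means μ. Give each arm a trace, zeroed each session and updated after every choice: H ← H + α(c − H), where c is 1 for the chosen arm and 0 otherwise. Fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)] hierarchically, with drug shifts on β, φ, ρ and logit α. Both habit shifts matter, since the drug could alter strength or duration.

For U, try the number of distinct other arms played since arm i, which can fit as well as Kalman uncertainty or better. Cross-validate both, with and without the trace.

Relate individual φ shifts to PET, carrying their posterior uncertainty, only once simulations show that they are recoverable and that habit changes alone do not produce them.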